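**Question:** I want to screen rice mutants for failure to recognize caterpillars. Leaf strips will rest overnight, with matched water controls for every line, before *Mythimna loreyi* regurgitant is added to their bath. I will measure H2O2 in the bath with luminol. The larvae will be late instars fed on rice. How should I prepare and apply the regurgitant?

**Best answer:** Most people would worry about peroxide from cutting, but your rest period and water controls cover that. Less obviously, your treatment follows the analyte into the assay. Substances that travel with a target can block its detection, turning positives into negatives. In seawater extracts, negatively charged surfactants hide positively charged ones from a dye test, probably by pairing with them.

Your hidden target would be H2O2. Crude regurgitant from this species cuts luminol emission even at 1:500, so normal plants could be scored as mutants.

Use dialysis rather than heat or dilution. Spin out debris, dialyze with a 3.5 kDa membrane, and keep the retained fraction, which still elicits, although your screen will now concern large elicitors. Confirm without tissue that it allows nearly full recovery of 2 µM H2O2. Apply it at 1:100, and measure beforehand and after one, three and five hours.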